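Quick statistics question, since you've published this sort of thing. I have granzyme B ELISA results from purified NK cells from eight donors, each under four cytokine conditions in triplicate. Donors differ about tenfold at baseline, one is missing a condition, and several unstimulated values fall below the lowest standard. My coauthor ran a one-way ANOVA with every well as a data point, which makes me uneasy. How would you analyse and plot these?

I'd use a mixed model on log concentrations. Your unease is justified, because that ANOVA treats technical replicates as independent and ignores donor pairing.

1. Average the triplicates and log-transform, giving one value per donor and condition.
2. Fit condition as a fixed effect and donor as random, which keeps the incomplete donor.
3. Treat values below the lowest standard as left-censored (brms in R can), or rerun them less diluted if possible. If there are few, substituting half that standard is reasonable, provided conclusions hold using the full limit.
4. Report planned comparisons as fold changes with 95% confidence intervals and Holm-adjusted p-values.

If most unstimulated values are censored, use sign tests for those comparisons and avoid fold changes over baseline.

Plot each donor as connected points on a log axis, marking the quantification limit and using open symbols below it.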